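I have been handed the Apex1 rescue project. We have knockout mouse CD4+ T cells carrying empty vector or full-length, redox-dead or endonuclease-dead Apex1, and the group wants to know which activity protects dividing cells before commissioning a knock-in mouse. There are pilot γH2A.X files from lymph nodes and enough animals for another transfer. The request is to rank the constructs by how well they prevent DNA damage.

What would successful rescue look like? If I reward low γH2A.X, empty vector could win. Healthy dividing T cells are bright from replication and repair signaling, whereas uncut abasic sites leave the backbone intact. A working construct should bring the signal up. My ranking has to rest on the lesions themselves.

1. I start with the enzyme's job. Apex1 creates breaks during repair, and cells without it cycle badly. I predict less γH2A.X, fewer divisions, more abasic sites and more apoptosis with empty vector.
2. I will stain naive and activated wild-type cells to establish the normal range, expecting activation to raise intensity severalfold.
3. I will co-transfer each group equally with congenically distinct wild-type cells, all dye-labeled, and collect lymph nodes between days five and nine. Within each host, I will divide test intensity by wild-type intensity. Unrescued cells should fall below one.
4. I will repeat this at matched division number and DNA content. A vanishing gap would point to reduced cycling, while a remaining gap would favor reduced repair signaling.
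5. On day four or five, I will sort by genotype and division, then quantify abasic sites with an aldehyde-reactive probe. Differences should be greatest after more than two divisions. This measurement decides the ranking.
6. Around day five, I will add cleaved caspase-3 and annexin V. Dim, dying cells full of lesions have failed to repair.
7. Finally, I will compare constructs. Full-length and redox-dead Apex1 should restore proliferation and clear lesions, and endonuclease-dead should not. That outcome would justify targeting the endonuclease activity in the knock-in.

The staining evidence is thin, other groups' findings are mixed, and lost incision has not been disentangled from poor cycling or selective death. I will check empty vector against wild-type in our pilot files before relying on the direction.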